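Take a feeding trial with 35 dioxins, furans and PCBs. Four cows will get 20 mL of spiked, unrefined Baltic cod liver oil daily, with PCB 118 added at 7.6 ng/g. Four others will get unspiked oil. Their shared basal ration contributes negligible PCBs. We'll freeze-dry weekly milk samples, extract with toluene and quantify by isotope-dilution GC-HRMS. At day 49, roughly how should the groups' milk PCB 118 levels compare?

If this trial failed despite clean blanks, good labelled-standard recoveries and a correctly prepared spike, I would look at what the oil contained beforehand. Cod store persistent pollutants in their liver fat, the Baltic is heavily contaminated, and unrefined oil has had nothing stripped out. Your analytical controls would pass because that PCB 118 really is in the milk.

Twenty millilitres is about 18 g of oil, so the spike supplies about 140 ng daily. For even a twofold difference between groups, the native concentration would have to be no more than 7.6 ng/g. My rough expectation for this oil is 100 to 300 ng/g, depending on the batch. Both groups would then receive about 2 to 5 µg daily, with the spike adding only 3 to 8%.

Body fat may not have fully equilibrated by day 49, but native and added PCB 118 behave identically, so that hardly affects the ratio. Assuming that roughly half the dose passes into a kilogram of milk fat daily, both groups would reach about 1 to 3 ng/g fat, with the spike contributing around 0.07 ng/g.

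I would therefore expect PCB 118 to rise in both groups to nearly the same level, with a spiked-to-control ratio of roughly 1.05, which would be lost in the variation among four cows. Assay the unspiked oil before dosing. For a clear contrast, switch to a refined vegetable oil verified to be low in all 35 compounds. If you keep the cod liver oil, add a clean-oil control and calculate transfer from total measured intake.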